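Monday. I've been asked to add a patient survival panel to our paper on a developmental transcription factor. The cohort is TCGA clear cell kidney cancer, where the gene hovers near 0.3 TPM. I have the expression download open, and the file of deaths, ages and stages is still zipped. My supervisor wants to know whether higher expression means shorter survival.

That is very little signal. Standard pipelines might correlate at just 0.4 here, so a lone hazard ratio could depend on my download. I won't know without checking.

I'm making STAR primary now, before unzipping anything. I'll add Xena's legacy RSEM, already logged, and keep patients common to both. I'll check correlations and who crosses the median, scale each as (x − mean)/SD, and run the same adjusted Cox model twice. Both estimates, their intervals and the agreement go in the panel. If conclusions conflict, STAR stays, flagged as processing-sensitive.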